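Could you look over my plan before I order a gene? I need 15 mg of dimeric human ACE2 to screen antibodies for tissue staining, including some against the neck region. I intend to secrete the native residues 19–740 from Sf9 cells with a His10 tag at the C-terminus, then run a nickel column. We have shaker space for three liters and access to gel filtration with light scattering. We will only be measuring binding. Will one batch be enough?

Nickel recovery reflects only the protein that still has its tag, and ACE2 can remove its own. It is a zinc carboxypeptidase, so it trims C-terminal residues while it accumulates in the medium. Your design would probably secrete well and purify badly, and inhibitors at harvest could not undo the damage.

Since you only need binding, order the T371W variant. This obstructs the substrate pocket while preserving the dimer and binding outside the active site. At roughly 10 mg/L, three liters should be enough. Protecting wild type with 1 mM EDTA from infection would give you 3 mg at best. Residues 19–615 can be purified with a C-terminal tag, but lack your neck epitopes.

1. Assemble a melittin signal peptide, ACE2 19–740 with T371W, a TEV site, a short spacer and His10, in that order.
2. Prepare P2 baculovirus and run a small pilot, blotting daily supernatants with anti-ACE2 and anti-His. You want both signals strong. Weak His alone indicates tag loss, whereas two weak signals suggest poor expression.
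3. Infect Sf9 cells at 2 million/mL with about 20 mL of P2 stock per liter. Add no EDTA, which would cost you at least nine-tenths of the yield.
4. Harvest at 96 hours, or when tagged protein peaked in your pilot.
5. Filter the supernatant and load it onto EDTA-resistant nickel resin.
6. Wash with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, then elute by raising imidazole to 300 mM.
7. Look for a dimer of roughly 160–175 kDa by gel filtration with light scattering.
8. Compare activity with a wild-type reference on a fluorogenic substrate, since the mutant retains a little.

Confirm your best antibodies against wild type too. The yield estimates rest on a single construct design and harvest time, so let your pilot settle the final volume.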